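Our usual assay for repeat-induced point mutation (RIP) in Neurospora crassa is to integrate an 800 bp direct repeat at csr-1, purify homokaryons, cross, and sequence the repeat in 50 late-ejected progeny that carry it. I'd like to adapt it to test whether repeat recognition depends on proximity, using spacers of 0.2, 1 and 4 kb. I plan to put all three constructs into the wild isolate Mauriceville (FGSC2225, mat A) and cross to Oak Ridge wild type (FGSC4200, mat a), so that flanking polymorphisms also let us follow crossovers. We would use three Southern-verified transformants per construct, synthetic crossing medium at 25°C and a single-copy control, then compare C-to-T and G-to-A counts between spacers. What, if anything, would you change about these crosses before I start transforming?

I'm counting mutations that arise in the repeat-bearing haploid nucleus before karyogamy, so I need to trace that repeat from transformation to sequencing. Ectopic copies could supply extra pairing partners, but the Southerns cover that. Strain polymorphisms shouldn't masquerade as RIP, since I'm reading a known construct and have a single-copy control.

After fertilisation, the repeat sits in a Mauriceville nucleus. I have no measure here of RIP efficiency in that background, and I can't assume the Oak Ridge partner would make up any shortfall. All three spacers share the background, but that won't help if counts are near zero throughout. I could make nine strains and mistake weak RIP for indifference to distance.

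What else can happen to the repeat? During the same premeiotic period, direct repeats can recombine, deleting one copy and the spacer. Those progeny either drop out of my 50 or get sequenced as though they were intact. If deletion varies with spacing and is associated with RIP, I'd be comparing differently filtered populations. Flanking markers won't reveal this, because an intrachromosomal deletion leaves them parental, and the Southerns precede the cross. Sizing the locus in progeny would show it.

Late ejection enriches for RIP, but a common collection window treats the constructs alike. Counting within the same 800 bp copies also keeps the target size constant.

That leaves an untested host and possible selective loss. Before building the full set, I'll put only our usual repeat into Mauriceville and cross it to FGSC4200 alongside our usual host, keeping Mauriceville if its counts leave room to detect a decline and otherwise using the usual host. In the spacer crosses, I'll size the locus in all sampled progeny inheriting the marked csr-1 allele and report the deletion fraction beside the mutation counts from intact repeats.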